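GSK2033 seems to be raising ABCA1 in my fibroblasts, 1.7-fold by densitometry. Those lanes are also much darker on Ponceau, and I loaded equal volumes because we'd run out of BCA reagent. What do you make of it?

The likeliest explanation is that you loaded more protein in those lanes. Equal volumes don't guarantee equal protein, and a much darker Ponceau could account for the whole 1.7-fold. GSK2033 should generally lower ABCA1, so a real decrease could even be hidden.

1. Quantify whole-lane Ponceau from an unsaturated image, subtract background, and divide each ABCA1 band by its lane total. If the increase disappears, loading explains it. Treat this as an estimate, since neither signal may be linear across such uneven lanes.
2. Rerun the lysates at equal protein, around 20 µg per lane. Without BCA, use Bradford if your detergent allows it, or run a Coomassie gel and adjust volumes from the lane totals. Include half and double loads of one sample to check linearity.
3. Avoid boiling the samples, because ABCA1 aggregates. Warming at 37 °C for 15 to 20 minutes in reducing sample buffer works well.

If the increase survives equal loading in independent experiments, check ABCA1 mRNA across a GSK2033 dilution series, with 1 µM GW3965 alone and in combination. GSK2033 should blunt that induction, and basal ABCA1 may be too low to show suppression without it. The compound does have off-target activity, so compare a second inverse agonist such as SR9238 before attributing any rise to LXR.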